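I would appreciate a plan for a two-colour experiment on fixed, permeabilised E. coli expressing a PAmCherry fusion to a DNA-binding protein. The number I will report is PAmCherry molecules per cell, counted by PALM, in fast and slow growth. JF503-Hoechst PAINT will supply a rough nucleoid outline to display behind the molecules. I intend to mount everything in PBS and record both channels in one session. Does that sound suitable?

Stay with PBS for both channels. A different buffer is worthwhile when fine DNA structure is the result, because rhodamine–Hoechst probes in fixed E. coli are brighter in Tris with cysteamine (MEA), with up to a third less localisation uncertainty. Your result, however, is a PAmCherry count. Reducing buffers can impair that protein's photoactivation, and molecules that never light up are never counted. A rough outline needs no extra photons, so you would be risking the measurement for no useful return.

Wash the cells into PBS and record PALM first. Keep the 405 nm activation low enough for molecules to appear separately, raising it gradually until new activations are exhausted. Group repeated detections of each molecule, using the same rules for both growth conditions.

For the outline, start with 400 pM JF503-Hoechst and increase it towards 800 pM only while spots remain distinct. Take 10,000–15,000 frames of 20–30 ms under highly inclined illumination, merge consecutive localisations and overlay the channels. Run both sets of cells in PBS as you proposed.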